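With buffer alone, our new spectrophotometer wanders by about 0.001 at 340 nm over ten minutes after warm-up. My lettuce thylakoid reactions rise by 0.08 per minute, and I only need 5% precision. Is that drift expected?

Yes, a wander of 0.001 over ten minutes at 340 nm is normal for a routine bench instrument, and it won't affect your results. Even if it all ran in one direction, it would amount to 0.0001 per minute, or about 0.13% of your rate. If the whole shift landed within a one-minute measurement, the error would still be only 1.25%, comfortably inside your 5%.

Go ahead without a drift correction. Fit a slope to the first minute or two of the linear trace and run triplicates. Pipetting and settling of the thylakoids will contribute more scatter than the instrument, so gently mix the stock before taking each aliquot.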